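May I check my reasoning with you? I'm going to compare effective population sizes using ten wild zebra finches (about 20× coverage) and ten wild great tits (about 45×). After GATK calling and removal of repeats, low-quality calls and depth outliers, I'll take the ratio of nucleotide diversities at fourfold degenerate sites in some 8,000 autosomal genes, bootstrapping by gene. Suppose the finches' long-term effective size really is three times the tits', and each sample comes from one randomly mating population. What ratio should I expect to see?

I'd expect roughly three, with the finches more diverse. Neutral diversity is approximately 4Nₑμ, so your ratio is the population size ratio multiplied by the ratio of per-generation mutation rates.

Could mutation rates upset that? The tits would need to mutate three times as fast to erase the difference. These are both small, short-lived passerines, and you're comparing the same class of sites, so I'd expect only a modest shift, perhaps tens of percent, which your bootstrap won't capture. Both 20× and 45× are ample for calling heterozygotes, and twenty chromosomes per species across 8,000 genes keep sampling error small. Your reasoning holds for an approximately threefold difference.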